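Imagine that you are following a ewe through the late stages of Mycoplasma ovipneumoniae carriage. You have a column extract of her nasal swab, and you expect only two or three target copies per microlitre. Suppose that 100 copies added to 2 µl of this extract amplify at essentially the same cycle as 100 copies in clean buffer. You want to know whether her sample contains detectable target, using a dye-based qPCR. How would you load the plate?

Let us recall when a sheep swab deserves suspicion. With QIAamp extracts and one EvaGreen assay, inhibition can erase the signal, and undiluted nasal extracts then miss most infected animals. The substance responsible has not been identified. Faced with an unchecked extract, we would run it both undiluted and at 1:10.

But look at those 100 added copies. An inhibitory extract would have lost that small spike or clearly delayed it. This one lets it amplify just as buffer does, so we can use the extract as it is.

Now do the arithmetic. Two microlitres at two or three copies per microlitre gives you about five copies in a well. Dilute tenfold and you average half a copy, which means that more than half of your wells contain no target at all. You would be throwing away sensitivity for nothing.

So here is the procedure. First, put 2 µl of undiluted extract into each 20 µl reaction. Use replicate wells if you have the volume, because counts this small vary by chance. Second, include a positive control and a no-template control, and keep any spiked material well away from the sample wells. Third, run the usual cycling programme with a melt curve. Fourth, provided the controls behave, score amplification with the correct melt peak as a detection. Do not read much into small cycle differences between replicates at this level.

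If nothing amplifies, write "not detected in this extract". That describes the tube, and a nasal swab can miss an infection. Clearing the ewe would be a separate job, requiring a nasopharyngeal sample and a conventional PCR cross-check with sequencing of any product.

For the question we have asked today, the extract is low in copies and amplifies a spike normally. Load it undiluted.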